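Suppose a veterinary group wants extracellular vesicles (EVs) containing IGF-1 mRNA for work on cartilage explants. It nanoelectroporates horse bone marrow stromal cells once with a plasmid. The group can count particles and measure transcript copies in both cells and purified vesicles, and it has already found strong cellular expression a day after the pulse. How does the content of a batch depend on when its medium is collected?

Let r(t) be particles released per hour and L(t) their mean copies at release. Neglecting degradation and reuptake, an interval supplies N = ∫r dt particles and M = ∫rL dt copies. Combining intervals gives a yield of ΣM and a loading of ΣM/ΣN. Thus another interval dilutes the batch whenever its M/N lies below the running average.

Cellular expression could stand in for L only if cells kept packaging transcript with the same efficiency. After nanoelectroporation, that assumption can fail. Vesicle and cellular mRNA can crest together near 8 hours, ahead of release near 12 hours, and vesicle mRNA then falls despite continued expression. Waiting a day mostly enlarges the denominator.

Both M and N must therefore be measured from the start. Exchange the medium every 4 hours for 32 hours, isolate small EVs by size exclusion, count them, and assay DNase-treated RNA against a synthetic standard. Keep the early fractions and end the pool where ΣM flattens while ΣN still grows. Those approximate hours come from limited work in human cells, so let the horse measurements decide.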